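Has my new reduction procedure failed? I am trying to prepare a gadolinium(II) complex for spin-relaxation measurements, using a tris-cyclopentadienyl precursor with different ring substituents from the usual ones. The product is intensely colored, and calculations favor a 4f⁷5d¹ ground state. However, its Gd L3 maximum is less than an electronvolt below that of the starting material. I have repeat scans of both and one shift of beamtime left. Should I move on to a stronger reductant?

Keep your reductant for now. An electron added to 5d barely disturbs the 2p core, so a successful reduction would also give that small shift.

Calculate the second derivative of your normalized scans on a shared energy grid. Find the minimum smoothing that gives reproducible precursor features and apply it everywhere. In the established ligand family, Gd(III) has an additional trough about 2–3 eV below the absorption maximum, and this trough disappears in Gd(II).

The evidence comes from only one ligand family, so first confirm that your own precursor has the trough. If it doesn't, absence in the product tells you nothing.

If it does, spend your shift on precursor, product and a 1:1 mixture, with matched settings and a simultaneous foil. Keep them under vacuum at 100 K or colder, with the beam unfocused. A clear trough, no trough and a weakened trough, respectively, at similar noise, qualitatively support a mainly divalent product. Compare early and late scans, then expose the product to air and check that its peak moves to the trivalent position.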